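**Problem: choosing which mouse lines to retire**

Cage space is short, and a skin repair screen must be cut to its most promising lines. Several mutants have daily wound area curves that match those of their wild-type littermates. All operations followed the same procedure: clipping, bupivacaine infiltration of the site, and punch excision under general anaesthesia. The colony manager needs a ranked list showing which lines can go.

Most people would rank the lines by their difference from wild type and drop the lowest. That could discard real hits. Injected bupivacaine can impede closure for days and flatten a genotype difference, although every mouse was dosed alike and healed by the usual date.

**Remedy:** Keep or cryopreserve these lines until they have been compared without it.

1. Randomly assign mutants and littermates to saline or bupivacaine in the same sessions. Give all arms other pain relief chosen with your vet.
2. Convert areas to fractions of day 0, f(t). Sum [f(t) + f(t+1)]/2 across days 0–5 for each mouse.
3. Subtract the genotype gap under drug from the gap under saline, and obtain a confidence interval. A reduced gap together with slower wild types signals masking.
4. Rank lines on their saline results, retiring those whose intervals exclude a worthwhile effect.

Not every laboratory finds this drug effect, and some lines may truly heal normally, so let your saline arms decide. Label untested lines "no difference detected under bupivacaine; masking possible; unresolved".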